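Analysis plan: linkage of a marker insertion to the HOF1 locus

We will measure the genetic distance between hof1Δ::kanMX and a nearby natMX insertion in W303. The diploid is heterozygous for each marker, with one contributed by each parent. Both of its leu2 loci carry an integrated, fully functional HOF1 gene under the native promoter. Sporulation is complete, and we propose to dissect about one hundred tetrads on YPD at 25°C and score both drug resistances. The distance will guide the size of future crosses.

Tetrad counts reflect meiotic segregation only when the spores of each genotype can form colonies on the dissection plate. That requirement fails for W303 spores lacking Hof1, which die on YPD at 25°C and call for dissection and maintenance on synthetic complete medium. Here, both leu2 loci carry functional HOF1, so every spore inherits a working copy. The deletion serves only as a marker, and we will use YPD as proposed.

Once colonies have grown, we will replicate them onto separate G418 and nourseothricin plates. Tetrads with four survivors and 2:2 segregation of both markers will be classified as parental ditype (PD), nonparental ditype (NPD) or tetratype (T). A clear excess of PD over NPD will indicate linkage. We will then calculate the distance as follows.

Distance in centimorgans = 100 × (T/2 + 3 × NPD) / (PD + NPD + T).

Overall spore viability and the number of excluded tetrads will accompany the estimate as routine quality checks. Any segregants worth keeping will be grown in YPD and frozen in the ordinary way.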